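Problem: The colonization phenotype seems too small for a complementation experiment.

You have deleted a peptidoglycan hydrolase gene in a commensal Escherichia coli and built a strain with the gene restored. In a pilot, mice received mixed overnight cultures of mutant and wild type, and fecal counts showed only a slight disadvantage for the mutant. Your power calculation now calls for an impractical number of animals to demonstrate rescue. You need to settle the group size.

Likely cause to exclude: The effect size in your calculation may belong only to overnight cells. Some envelope mutants regain normal shape when growth stops. They may pass through bile in that state and divide only after reaching shelter, so a deficit of tens of fold can appear to be less than twofold. How commonly this happens is unknown.

Remedy: Run a small second pilot before adding animals.

1. Examine both strains microscopically during growth and after it stops, using your dosing medium.
2. Prepare one mixture of exponential cells and one of stationary cells, timing each harvest from that strain's growth curve.
3. Equalize doses by colony counts, since odd shapes distort optical density, and handle the mixtures identically.
4. For every mouse, calculate the competitive index (CI) as the output mutant/wild-type ratio divided by its own inoculum's plated ratio. Compare log(CI) between groups.

If growing cells show a larger deficit, size the rescue experiment from their mean and spread of log(CI), dose in that phase, and report the dependence. If both indices are near one, there is little to rescue at that time point.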